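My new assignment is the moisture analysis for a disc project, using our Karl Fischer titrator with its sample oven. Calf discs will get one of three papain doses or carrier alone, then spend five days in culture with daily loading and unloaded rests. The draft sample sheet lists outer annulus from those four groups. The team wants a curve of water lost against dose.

I should request a fifth group, randomized from the same calves and titrated on dissection day. Carrier-only annulus may swell in medium, so papain samples still at native hydration would plot as losses. Titration cannot tell which group moved any better than weighing can.

I will standardize rinsing and plot each group minus fresh, with intervals accounting for calf and multiple comparisons. Only values below fresh support water loss. Since the swelling is thinly documented and not every lab sees it, I will check carrier against fresh first.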